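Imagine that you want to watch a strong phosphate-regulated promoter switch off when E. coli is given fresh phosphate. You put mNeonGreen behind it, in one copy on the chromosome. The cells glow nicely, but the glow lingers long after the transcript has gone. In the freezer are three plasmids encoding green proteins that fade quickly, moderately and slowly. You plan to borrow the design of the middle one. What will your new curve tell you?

It may tell you, wrongly, that the promoter was never on. Those proteins carry ssrA degradation tags called LVA, AAV and ASV, and their reputations come mostly from GFP on plasmids. With just one gene copy, the middle tag, AAV, can push a strong promoter's signal down to background. We think the smaller supply of protein gets destroyed before it can mature.

So begin with ASV, the supposedly slow one. Will it be too slow? Probably not, because mNeonGreen is exceptionally responsive to these tags. You can expect to keep somewhat more than half your light and have it halve in about an hour, provided the cells have ClpXP.

Not every lab finds the same thing, so test it. Put an untagged copy at the same locus in a second strain, and compare both with nonfluorescent cells. Block translation and read every ten minutes for three hours. Subtract background, divide by optical density, and see when the tagged-to-untagged ratio halves. Do that under your own phosphate conditions, then check that the reporter follows the known transcript drop.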